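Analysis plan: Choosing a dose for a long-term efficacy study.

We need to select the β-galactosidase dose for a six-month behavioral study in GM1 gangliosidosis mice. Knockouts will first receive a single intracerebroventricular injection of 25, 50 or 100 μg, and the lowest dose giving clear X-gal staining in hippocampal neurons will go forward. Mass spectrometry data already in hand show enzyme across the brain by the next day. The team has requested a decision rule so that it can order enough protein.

The dose decision will use only brains collected at least 48 hours after injection. Mass spectrometry shows that enzyme is present in tissue without showing that neurons contain it. During the first day, even an adequate dose can stain mainly around vessels. Ranking doses then could lead us to order excess protein or abandon a workable treatment.

1. Each dose will have a main group at 48 hours and a smaller group at 96 hours. Evidence for the timing is limited and does not establish how onset varies with dose.
2. Readers will grade CA3 and other neuronal layers independently of vessels, alongside wild-type and untreated knockout sections.
3. The lowest dose with neuronal staining clearly above knockout background at either time will advance.
4. A dose with only vascular staining at 48 hours will remain undecided until its later group is read.

Decay is unlikely to penalize the later groups much. Retained activity is 2^(−t/H) for elapsed time t and half-life H. Borrowing the nine-day fibroblast half-life, which neurons may not share, gives about 73% at four days.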